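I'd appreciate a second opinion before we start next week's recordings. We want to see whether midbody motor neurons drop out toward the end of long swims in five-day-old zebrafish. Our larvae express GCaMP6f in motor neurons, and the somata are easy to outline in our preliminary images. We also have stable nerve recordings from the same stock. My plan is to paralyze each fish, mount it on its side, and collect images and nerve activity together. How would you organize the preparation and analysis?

Your plan is suitable. Getting indicator into the right cells becomes a problem when larvae have no reporter. In that case, I would skin the midbody and soak the undisturbed muscle in AM dye for an hour, because dissecting toward the cord risks severing axons and labeling interneurons. Your motor neurons already make their own indicator, and you can see them clearly, so proceed with ordinary transgenic imaging.

1. Choose healthy larvae that swim normally and have similar expression levels. Use the same range of segments in every fish.
2. Anesthetize with 0.02% tricaine and secure each larva on its side in recording solution. Open enough skin to give the electrode access to a cleft between muscle segments.
3. Apply 0.1 mM α-bungarotoxin to stop contractions. Then flush away the tricaine, which would otherwise suppress the activity you want to see.
4. Seat the suction electrode on the cleft near your imaging field and wait for regular spontaneous swim episodes.
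5. Acquire about twenty frames per second, using the lowest illumination that gives clear traces. Save the camera's frame pulses with the nerve signal so that both share a clock.
6. Draw a region around each soma and remove the background. Take the mean of roughly ten quiet frames as F0 and compute (F − F0)/F0. Set your detection threshold from the noise during rest in these recordings.
7. Mark the start and end of each episode from the nerve trace. Compare each cell's early and late signals, then summarize within each fish before combining animals.

Take care when interpreting the ends of swims. Fluorescence outlasts firing, so a cell can remain bright after it has dropped out. Estimate the decay from the period just after swimming stops, and analyze episodes that last several times longer than that. Also record a quiet stretch of similar duration to make sure that bleaching does not explain a late decline.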